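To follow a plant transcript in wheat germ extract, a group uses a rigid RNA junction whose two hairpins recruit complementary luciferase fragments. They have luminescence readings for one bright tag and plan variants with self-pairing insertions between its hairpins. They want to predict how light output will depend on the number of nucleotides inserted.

Light requires the fragments to meet, and the junction sets their orientation despite flexible protein linkers. An insertion of n nucleotides supplies both strands, making about n/2 pairs. Rotation is therefore 33 × n/2 degrees, and extension is 0.28 × n/2 nm. Using n directly doubles both. Roughly ten added nucleotides thus turn the fragments apart, leaving near-background light, while roughly twenty realign them, with distance only reducing the signal. This model rests on one scaffold family, so scan at least twenty added nucleotides to confirm the rebound.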